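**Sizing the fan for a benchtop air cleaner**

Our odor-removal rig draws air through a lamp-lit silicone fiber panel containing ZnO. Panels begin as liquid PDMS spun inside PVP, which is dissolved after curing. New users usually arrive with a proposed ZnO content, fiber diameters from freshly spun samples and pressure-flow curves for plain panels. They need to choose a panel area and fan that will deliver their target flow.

Size the fan from finished panels whose ZnO was attached after curing and washing. Blending ZnO into the PVP can yield a practically sealed sheet, invalidating estimates from fresh fibers or plain panels.

1. Collect particle-free fibers on mesh at 100 °C and keep them at that temperature for 24 hours, so the network sets before meeting ZnO.
2. Rinse three times with ethanol to uncover the silicone.
3. Submerge the supported panel in isopropanol containing 0.1–0.35 mg/mL ZnO. Supply 4–14% of the mat's mass, since large excesses aggregate. Divide ZnO mass by concentration to obtain the volume.
4. Illuminate for two hours at 365 nm and 5 mW/cm² to anchor the particles, then rinse and dry.
5. Inspect for fusion and measure pressure-flow curves on several panels and plain controls, because mats vary. Photocatalytic activity does not demonstrate open pores.
6. Divide the target flow by the measured flow per unit area at your working pressure to obtain the panel area. Choose a fan that delivers that flow at that pressure, allowing for duct losses.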